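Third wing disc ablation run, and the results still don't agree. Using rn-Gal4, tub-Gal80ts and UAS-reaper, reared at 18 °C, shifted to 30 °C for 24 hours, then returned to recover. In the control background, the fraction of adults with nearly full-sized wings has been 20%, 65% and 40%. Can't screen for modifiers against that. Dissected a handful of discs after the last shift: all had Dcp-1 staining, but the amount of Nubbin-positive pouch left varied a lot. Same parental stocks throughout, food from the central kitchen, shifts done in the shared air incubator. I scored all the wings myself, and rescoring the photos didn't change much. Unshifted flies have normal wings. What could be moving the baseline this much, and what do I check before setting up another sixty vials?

My best bet is larval age at the shift, since regenerative capacity falls steeply through third instar. Use four-hour egg lays, pick 50 first instars per vial onto one food batch, and shift at a fixed time, usually day 7.

Next is uneven heating. Shared air incubators warm food slowly, and Dcp-1 can be positive even after partial ablation. Use a circulating 30 °C bath with water above the food line, then cool vials promptly.

First run three staged vials in each, logging food temperature and dissecting ten discs per condition before and after. Variable starting size implicates staging, while variable Nubbin only in air implicates heating.

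Score every eclosion day, because good regenerators tend to emerge late. Scale up once two runs agree, comparing modifiers with same-run controls to absorb remaining drift.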